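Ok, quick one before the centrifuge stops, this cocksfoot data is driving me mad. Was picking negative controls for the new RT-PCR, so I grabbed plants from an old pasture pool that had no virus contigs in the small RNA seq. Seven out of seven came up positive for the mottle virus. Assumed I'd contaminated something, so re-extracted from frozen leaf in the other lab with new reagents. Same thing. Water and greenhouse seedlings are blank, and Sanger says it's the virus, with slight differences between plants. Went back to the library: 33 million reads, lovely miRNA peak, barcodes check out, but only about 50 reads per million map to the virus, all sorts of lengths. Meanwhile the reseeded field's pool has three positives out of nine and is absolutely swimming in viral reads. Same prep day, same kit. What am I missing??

Most likely those plants really are infected but contain very little viral siRNA. Your re-extraction, blanks and plant-to-plant sequence differences argue strongly against contamination. Small RNA yield depends on both the amount of virus and the plant's silencing response, so a deep library can look negative even when every plant is infected. A smear of lengths without a 21 to 22 nt peak may be ordinary RNA breakdown, but it doesn't rule out infection.

My first bet is low titre, though your data can't settle the cause yet. Old pasture may hold tolerant survivors with long-standing infections, while a few freshly infected, susceptible plants can flood the reseeded pool. Endpoint PCR calls both positive. The other good candidate is plenty of virus that is barely being diced, because it is mostly packaged in particles or silencing is weak or suppressed. A divergent strain mapping badly is less likely, but remapping with two mismatches, including against your Sanger sequences, will check that cheaply.

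The quickest way to separate the first two is RT-qPCR on the seven old plants and three reseeded positives, with equal RNA input and a host reference gene. Use the original RNA if any remains, since titre varies with leaf and season. If the old plants come up many cycles later, low titre explains it. Similar Cq values point to a difference in siRNA production or stability. Also plot those roughly 1,650 reads by length and strand, as nearly all plus strand would support breakdown products. Any small 21 to 22 nt component matching the reseeded isolate could be spillover from that library.

If you need the genome, use overlapping amplicons or rRNA-depleted total RNA sequencing. Skip poly(A) selection, because cocksfoot mottle virus has no tail.

For negative controls, use your greenhouse seedlings, and keep the seven as field positives. Treat other pools with no contigs as unconfirmed until you've run RT-PCR on them, especially from old swards, since the reseeded pool's signal can't tell you what would be detectable elsewhere. Then count infections by testing each plant in the RT-PCR-positive pools.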